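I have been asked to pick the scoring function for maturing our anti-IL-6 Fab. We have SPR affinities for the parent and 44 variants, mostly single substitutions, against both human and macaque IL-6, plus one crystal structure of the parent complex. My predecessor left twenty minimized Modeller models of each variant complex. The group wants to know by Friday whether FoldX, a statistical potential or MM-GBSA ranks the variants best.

Scoring the inherited folder is tempting, but that would only tell me how each function performs on Modeller's coordinates. A useful score could lose as much as half its correlation that way. Averaging won't cancel errors common to all twenty models, side-chain repair won't move the backbone, and minimization only settles structures locally.

So my first job is a second ensemble: twenty Rosetta models per complex, parent included, with the same template and subsequent minimization. I'll run all three scores on both sets, each with its own preparation step, average per variant, and correlate with ΔG = RT ln Kd. Human and macaque stay separate at first, since antigen-dependent offsets can even flip a pooled correlation.

I'll plot correlation against the number of models averaged and build more if it is still climbing. Then I'll compare the six combinations by bootstrapping over variants and check the winner on variants set aside beforehand.

The evidence favoring Rosetta is narrow, so it may not win here. Either way, Friday's recommendation names a builder and a score together.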